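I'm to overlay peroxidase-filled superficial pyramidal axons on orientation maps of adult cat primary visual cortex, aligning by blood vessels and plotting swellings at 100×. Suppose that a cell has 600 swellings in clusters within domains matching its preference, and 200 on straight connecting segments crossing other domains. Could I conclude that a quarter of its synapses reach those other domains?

My plots would record only bumps, with nothing about what fills them. Whenever appearance alone assigns identity, other objects of that form swell the tally. I'm reminded of septin proteins purified from bacteria, whose evenly spaced lumps look like protein domains but are probably lipid carried through the purification.

My equivalent of the lipid is a mitochondrion distending the axon. Such bulges are common on the connecting segments, which are exactly what crosses the mismatched domains, so I'd make the cell seem less selective than it is.

In these cells only about half of linking swellings form synapses, while the rest have mitochondria and no vesicles. I'll multiply that count by 0.55 and the cluster count by 1. That gives 110 synapses out of 710, or about 15%. The factor rests on few cells, so I'll also try 0.4 and 0.7, and report roughly 12 to 19% in other domains, noting that the true range may be wider.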